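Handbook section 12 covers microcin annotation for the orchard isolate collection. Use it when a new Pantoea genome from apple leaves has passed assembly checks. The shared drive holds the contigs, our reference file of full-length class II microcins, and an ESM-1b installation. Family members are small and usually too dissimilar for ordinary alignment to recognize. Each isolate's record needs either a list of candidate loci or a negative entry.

Among the tens of thousands of short open reading frames (ORFs) in a genome, unrelated ones can have embeddings that point closer to a query's direction than a real microcin's does. Cosine similarity compares direction alone and can miss that microcin with every reference. Discarded vector length is the suspected cause, but this is unproven.

1. Collect all six-frame ORFs of 30–150 residues. Standard gene prediction may omit the very genes we want.

2. Compute ESM-1b embeddings for the ORFs and complete references, and take the mean over residues. Switch off normalization, because Euclidean distance between unit vectors merely reproduces cosine order.

3. **Rank by Manhattan distance, Σ|qᵢ − xᵢ|, lowest first, where q is the reference and x is the ORF.** This choice matters most. Euclidean distance on the raw vectors is an acceptable substitute. Redo any empty cosine search, however many references it used.

4. Spike the references into the entire ORF set and verify that they recover one another in the top five, with self-hits removed. A subset of a few hundred ORFs is too easy a test. Our default rests on little evidence and other laboratories have had mixed outcomes, so check it yourself. Accept standardization or a different metric only if it matches or beats the default here.

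5. Graph the nearest 50 distances for each reference. Take forward ORFs that place first or second several times and stand apart from the pack, since agreement and separation make chance less likely.

6. Examine each for a 15–18-residue double-glycine-type leader, hydrophobic residues 4, 7 and 12 positions before the cut, and roughly 12–26% glycine. Check nearby for a peptidase-containing ABC exporter and a membrane fusion protein. False positives can outnumber good hits, and even good hits remain predictions.

7. Run a separate exporter search, because this conserved protein can flag a microcin we overlooked. Enter "not detected" only when step 4 succeeded with identical settings.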